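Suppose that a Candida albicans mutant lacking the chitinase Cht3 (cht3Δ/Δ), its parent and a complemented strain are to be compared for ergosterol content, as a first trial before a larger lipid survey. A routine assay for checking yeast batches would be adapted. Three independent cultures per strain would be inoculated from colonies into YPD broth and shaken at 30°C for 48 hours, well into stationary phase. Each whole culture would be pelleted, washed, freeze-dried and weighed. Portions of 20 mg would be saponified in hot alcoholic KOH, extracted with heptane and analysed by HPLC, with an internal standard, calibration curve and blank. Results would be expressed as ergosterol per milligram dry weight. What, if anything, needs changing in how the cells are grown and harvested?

If losing Cht3 changes ergosterol content, I expect the mutant to differ from its parent per milligram, with the complemented strain shifting back. What could produce that pattern through growth or harvesting alone?

Cht3 helps digest the septum between mother and daughter, so I expect chains and clumps. Those would distort optical density, colony counts and samples drawn from a settling suspension. Here, though, the whole culture is pelleted and the denominator is weighed, so none of those errors enters the result. Colony inocula will vary, but a twofold difference costs only about one doubling, an hour or two out of 48. Harvesting well into stationary phase also makes modest growth-rate differences unlikely to matter.

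Could clumps starve their inner cells of the oxygen needed for sterol synthesis? Failed separation should give open, branching clusters, with short diffusion distances in shaken broth. Oxygen limitation across a dense culture would be a condition shared by all three strains. Nor should attached cells escape extraction, since hot alcoholic KOH penetrates and disrupts them chemically. It also releases esterified ergosterol, so a shift into storage esters won't masquerade as a loss.

Could extra wall material dilute the ergosterol? Chitin makes up only a few percent of dry mass at most, and retained septa are a fraction of that. The effect should be small, and content per dry weight is the stated quantity anyway. Washing and freeze-drying deal with medium and water trapped between cells. Even 10 mL of saturated YPD culture should comfortably supply 20 mg.

Three cultures per strain may miss a subtle difference, but that is reasonable for a first comparison of total ergosterol in stationary cells. I would grow and harvest them as planned.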